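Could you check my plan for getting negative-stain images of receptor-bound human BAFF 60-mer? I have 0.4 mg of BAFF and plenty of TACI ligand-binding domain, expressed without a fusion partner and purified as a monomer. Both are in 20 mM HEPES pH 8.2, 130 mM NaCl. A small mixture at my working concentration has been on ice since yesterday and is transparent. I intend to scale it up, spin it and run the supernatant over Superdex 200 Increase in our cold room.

The important detail is that your TACI is a monomer. Each molecule occupies one site and has no second arm with which to reach another BAFF particle.

Cold handling causes trouble when BAFF 60-mer is mixed with excess atacicept, the bivalent Fc fusion of TACI. Nearly all of that complex precipitates on ice, so one keeps the pellet, redissolves it at room temperature and runs the column at room temperature too. You have a monovalent binder, and your pilot has stayed soluble overnight on ice. Your cold procedure is appropriate.

1. Mix BAFF with a molar excess of TACI over BAFF subunits. Two to three receptor molecules per subunit is a sensible start. The receptor mass is the BAFF mass multiplied by that ratio and by the receptor molecular weight divided by the BAFF subunit molecular weight.
2. Leave the mixture on ice for an hour while the column equilibrates in your HEPES buffer.
3. Centrifuge for ten minutes at 4°C to remove dust and stray aggregates, and take the supernatant.
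4. Inject it in the cold room, using a flow rate within the column's limits for cold buffer. Collect the early particle peak. The small, unbound TACI domain will emerge much later.
5. Examine the fractions by SDS-PAGE on a gel that resolves small proteins. Finding TACI alongside BAFF in the early peak is your main evidence of binding, since both bare and bound particles elute near the void.
6. Dilute to about 20 µg/ml, apply to glow-discharged carbon grids and stain with 2% uranyl formate.
7. Image BAFF alone in the same session, and check that both samples contain separate, intact particles.

Bare particles are about 220 Å across. Such a small receptor domain may barely change their outline, so a similar diameter would not mean that binding had failed.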